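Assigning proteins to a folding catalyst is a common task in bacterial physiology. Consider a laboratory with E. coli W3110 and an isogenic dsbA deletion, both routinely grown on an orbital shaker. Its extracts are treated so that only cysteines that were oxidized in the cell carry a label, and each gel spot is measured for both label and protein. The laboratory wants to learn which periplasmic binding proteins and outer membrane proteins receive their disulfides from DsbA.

The most important choice is the oxygen supply during growth. On a shaker, certain substrates acquire disulfides even when DsbA is missing, probably by air oxidation. If this takes minutes and the cells double in an hour, about nine-tenths of such a protein will be oxidized anyway. Equal aeration leaves this masking intact, whereas limiting oxygen slows the background reaction and exposes the defect.

1. Prepare both strains in MOPS-glucose medium in 15 mL screw-cap tubes, filled completely and sealed. Incubate at 37 °C, with an aerated pair alongside.
2. Use a small inoculum so that most protein is synthesized after oxygen declines. Static growth from OD600 0.01–0.02 is a sensible, though unvalidated, starting point. Read density from extra tubes, leaving sample tubes shut.
3. Collect at OD600 0.4, or earlier if a pilot curve shows a plateau approaching. As soon as a tube is opened, add 1.8 mL to 200 µL of ice-cold 100% (w/v) trichloroacetic acid. Allow at least 20 minutes on ice.
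4. Block free thiols under denaturing conditions, remove the blocker, reduce and label the oxidized cysteines, and separate the proteins.
5. Normalize label and stain to cytoplasmic references such as EF-Tu, GapA, AhpC and GroEL. Substrates contribute so much of the total label that scaling to it would compress real differences.
6. For each oxygen condition, divide the wild-type label-to-protein ratio by the mutant ratio. Retain reproducible values of at least 1.5, and check for envelope localization and conserved cysteine pairs. Inspect missing spots too, since unoxidized substrates may be degraded.
7. Confirm that OmpA stays oxidized in the wild type, loses some label in the shaken mutant and loses much more in the sealed mutant. Otherwise, suspect trapped air, oxidizing medium or oxidation during handling.

This control matters because the oxygen effect has had little replication across experiments and rests on one strain background. Filled tubes also change metabolism and are not strictly anaerobic. A protein that requires DsbA in them may not require it in air, where a pulse-chase assay can reveal whether its oxidation is slowed.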